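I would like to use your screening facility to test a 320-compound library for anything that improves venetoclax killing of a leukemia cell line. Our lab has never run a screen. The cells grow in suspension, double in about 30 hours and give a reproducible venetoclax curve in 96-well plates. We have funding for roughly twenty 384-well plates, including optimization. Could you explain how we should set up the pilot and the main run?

I'd screen the library with and without a partly effective venetoclax dose, in two independent runs, reading ATP luminescence at 48 hours. The paired arms separate sensitizers from compounds that simply kill on their own.

1. Use two plates to establish conditions. Try 1,000 to 8,000 cells per well in 40 µL, choose a density that stays in exponential growth, and repeat the venetoclax curve to find the IC20 to IC30. Keep one serum lot, since venetoclax is highly protein-bound.

2. Spend two plates on the pilot, interleaving DMSO, venetoclax and a full-kill control such as 1 µM staurosporine. Aim for CVs below 10%, Z′ above 0.5 and no edge pattern. Include an MCL1 inhibitor such as S63845, with and without venetoclax, as a likely positive sensitizer.

3. Allow eight plates for the main screen, covering two arms, two library concentrations and two days. For known bioactives, 0.1 and 1 µM are sensible, while 1 and 10 µM suit uncharacterized compounds. All 320 fit in columns 3 to 22, leaving 64 control wells. If the pilot shows edge effects, use interior wells and screen one concentration across the same eight plates.

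4. Dispense compounds first, then cells with or without venetoclax, matching DMSO throughout at 0.2% or less. Keep the suspension gently mixed, because settling creates false trends across the plate.

5. Normalize to each plate's controls and rank compounds by killing beyond the Bliss expectation. If venetoclax leaves 75% viability and a compound leaves 80%, you expect 60% together. A further 15 to 20 percentage points in both runs is a reasonable starting cutoff.

6. Use six plates to retest the best 10 or so in duplicate 6 by 6 dose matrices, leaving two spare. Confirm favorites with fresh compound and annexin V staining, since lower ATP can also reflect slowed growth.

Before booking, please send us your venetoclax curve, a recent mycoplasma result and the library's plate map, stock concentrations and volumes.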